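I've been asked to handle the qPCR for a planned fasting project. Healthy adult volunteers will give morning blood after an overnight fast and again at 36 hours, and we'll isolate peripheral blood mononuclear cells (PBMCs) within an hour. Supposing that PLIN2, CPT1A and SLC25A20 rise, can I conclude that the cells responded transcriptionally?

I'd be letting a few markers speak for a whole response, which is risky if they were established in a different species. These PPARα targets can mislead in mouse PBMCs, for reasons unknown: at 24 hours Plin2 falls and the others don't clearly rise, so decreases in Srebf1, Insig1 and Scd1 serve instead. Reports are mixed, and I'd check that in any mouse project.

But my donors are people, and 36 hours against overnight is exactly the comparison in which these genes are known to increase. I'll run the panel as planned and normalise to the reference genes. If fold changes are clearly above one across the group, I'll report a transcriptional response.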